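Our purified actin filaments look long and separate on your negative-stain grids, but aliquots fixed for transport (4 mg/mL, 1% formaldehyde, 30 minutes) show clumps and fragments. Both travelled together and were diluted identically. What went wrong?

Most likely the fixation was too harsh. Although routine for cells, 1% formaldehyde can aggregate purified proteins and disrupt their assemblies within minutes. At 4 mg/mL, filaments are also entangled, so formaldehyde ties neighbours together, and pipetting tears that network into clumps and fragments.

Since the unfixed filaments travel well, I would simply skip fixation. For extra stability, add equimolar phalloidin. If fixation is essential, dilute to 0.1 to 0.2 mg/mL in HEPES polymerising buffer, try 0.1 to 0.5 mM fresh BS3 for 30 minutes, quench with glycine and use wide-bore tips.

If you must use formaldehyde, try 0.1% for 10 to 20 minutes and quench before transport. Use fresh stock in HEPES, because formaldehyde acidifies Tris. Formalin's methanol could contribute, but going methanol-free may not be enough.

Actin's tolerance is uncertain, so send your chosen condition with an unfixed control. Include 4 and 0.2 mg/mL samples fixed your current way. If both look bad, dilution alone won't solve it.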